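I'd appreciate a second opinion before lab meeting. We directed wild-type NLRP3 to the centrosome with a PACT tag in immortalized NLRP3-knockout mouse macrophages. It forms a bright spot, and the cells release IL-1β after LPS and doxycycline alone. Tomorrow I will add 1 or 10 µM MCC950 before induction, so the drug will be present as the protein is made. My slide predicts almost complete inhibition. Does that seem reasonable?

I would predict roughly 100% of vehicle at both doses. Crowding NLRP3 at the centrosome probably loosens the closed conformation that MCC950 holds, and early addition does not overcome this. The mechanism is inferred from limited pharmacology, so run R258W alongside to prove that your drug works. Also titrate oridonin (0.5–2.5 µM) and CY-09 (1.5–6 µM), keeping doses that leave a trimerized pyrin domain active, and make a Walker A mutant of your fusion. If these suppress secretion, your construct still signals through NACHT despite resisting MCC950.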